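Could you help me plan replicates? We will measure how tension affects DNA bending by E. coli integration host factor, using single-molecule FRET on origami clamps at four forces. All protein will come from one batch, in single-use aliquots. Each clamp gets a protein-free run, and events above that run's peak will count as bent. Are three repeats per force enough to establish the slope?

Variation between protein preparations is the usual concern, but your single aliquoted batch takes care of that.

I would look harder at the blank, which tests the support only in the absence of the thing you add. Any signal that needs the two together gets credited to the reaction, and it returns in every repeat.

With TATA-binding protein, origami samples show such a signal at a FRET efficiency of about 0.4–0.5, for unknown reasons. Your protein may or may not do likewise. If it does, your rule will inflate bending most where bending is rarest, giving a reproducible slope that is too shallow.

So before settling on three repeats, run the same labelled sequence as a free duplex, with and without protein, in matching buffer and with the same burst selection. Add a clamp with its spring cut for zero force. A middle population that is missing from the duplex, yet persists on origami across forces, a second sequence and another protein, should be treated as background. Give it a Gaussian of fixed area and calculate the bent fraction from the other two areas alone. If it shows on the duplex or follows force, leave it free and investigate. Then use the day-to-day scatter of the properly assigned fractions to choose your replicate number.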